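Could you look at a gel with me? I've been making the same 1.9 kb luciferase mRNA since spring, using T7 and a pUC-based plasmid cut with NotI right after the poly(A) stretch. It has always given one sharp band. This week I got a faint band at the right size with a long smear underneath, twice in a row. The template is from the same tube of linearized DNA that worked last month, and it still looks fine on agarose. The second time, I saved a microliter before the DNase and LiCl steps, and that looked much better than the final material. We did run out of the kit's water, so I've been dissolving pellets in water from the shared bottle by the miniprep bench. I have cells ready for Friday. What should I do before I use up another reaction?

My best bet is RNase in the shared water. Miniprep resuspension buffer is loaded with RNase A, which gets onto nearby bottles and pipettes. Your better-looking early sample also suggests that transcription is working and the damage comes afterward. Contaminated DNase, LiCl or wash ethanol is next on the list, especially if you made the 70% ethanol with that same water.

You can test this today without using a reaction. Take an older, intact batch of mRNA, or some RNA ladder, and put about 300 ng each into the shared water, freshly opened nuclease-free water, and fresh water with your DNase in its usual buffer. Add a tube with a little diluted LiCl if you have RNA to spare. Incubate for an hour at 37 °C, heat in formamide loading dye for 5 minutes at 70 °C, and run them beside an unincubated sample. Whichever smears identifies your source. If they all do, check the control RNA, dye and tank first.

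Whatever the result, switch to certified nuclease-free water in small aliquots, make fresh 70% ethanol, open new tubes and filter tips, and clean your pipettes. Replace anything made from the shared bottle, since autoclaving won't reliably destroy RNase A. If you have no RNA to test with, make these changes, use fresh DNase and go ahead.

Keep the same template, and save a microliter after transcription, after DNase and after resuspension. If the smear returns, those samples will show you where. Should it appear during precipitation despite fresh solutions, use an RNA cleanup column. If even the first sample is smeared, repurify the template by phenol/chloroform extraction and add RNase inhibitor at 1 U/µL.

The prep fits in a day, so aim to have it checked on a gel by Thursday and frozen in aliquots at minus 80. Don't transfect the smeared batches, as weak expression would tell you little. If time gets tight, split a backup plate of cells.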